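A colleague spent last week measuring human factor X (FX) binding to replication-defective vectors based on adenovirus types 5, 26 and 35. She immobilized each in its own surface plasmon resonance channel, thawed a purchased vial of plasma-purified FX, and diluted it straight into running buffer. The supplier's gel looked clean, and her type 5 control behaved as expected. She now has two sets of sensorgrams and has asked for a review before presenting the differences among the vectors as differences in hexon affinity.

Most people would begin by fitting the curves, trusting the common vial and the good control. However, plasma FX can contain active factor Xa at levels a gel misses, and this protease interferes with some adenovirus types but not others. Success with type 5 therefore cannot validate the other channels, and repeating the run could simply repeat an artifact.

The essential change is to inactivate Xa in the FX used for every vector. She should add GGACK, a covalent active-site inhibitor, to 125 µM and hold the mixture on ice for 30 minutes. FX binds hexon through its Gla domain, which GGACK does not target. She should then dialyze the FX, and separately the vectors, at 4°C in pH 7.4 buffer containing 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂. A chromogenic Xa assay will show whether inhibition is complete.

The remaining steps are routine.

1. Quantify the recovered FX, taking an absorbance of 1.16 at 280 nm over 1 cm as 1 mg/mL, or 17 µM.
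2. Run in fresh dialysis buffer plus 0.1% bovine serum albumin and 0.05% polysorbate 20.
3. Load a new chip with about 300–5,000 response units per vector, staying as low as practical. The old surfaces may be permanently damaged.
4. Bracket each pilot KD, which may be subnanomolar, with four or more concentrations and one duplicate. Use 50 µL/min and prolong one dissociation for tight binders.
5. Between cycles, substitute 3 mM EDTA for calcium and magnesium for two minutes, then restore running buffer for one minute.
6. Fit reference- and blank-corrected curves globally, reporting KD = koff/kon only where a 1:1 model holds.

The warning comes from bench experience, and neither the mechanism nor the error's size or direction is established. She can gauge it by testing treated and mock-treated FX on separate unused surfaces of each vector. Any claim about hexon will still need hexon-specific controls.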